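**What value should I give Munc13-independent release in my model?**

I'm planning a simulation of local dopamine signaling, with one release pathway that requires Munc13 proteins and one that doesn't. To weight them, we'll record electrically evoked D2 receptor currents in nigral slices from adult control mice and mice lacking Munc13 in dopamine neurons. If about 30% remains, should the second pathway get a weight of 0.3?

**Best answer:** Don't fix that weight yet. In your preparation, expect the α2 adrenergic agonist UK14,304 to reversibly cut knockout currents by about half and control currents by a sixth. If norepinephrine axons supply that portion, as seems likely, 0.3 is too high.

In each genotype, record baseline, eight minutes of 1 µM UK14,304, then eight minutes of the antagonist idazoxan at 1 µM to confirm reversal. Report baseline and drug-resistant amplitudes. Neither is guaranteed to isolate dopamine neuron release, so run your model with the knockout-to-control ratio from each condition.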